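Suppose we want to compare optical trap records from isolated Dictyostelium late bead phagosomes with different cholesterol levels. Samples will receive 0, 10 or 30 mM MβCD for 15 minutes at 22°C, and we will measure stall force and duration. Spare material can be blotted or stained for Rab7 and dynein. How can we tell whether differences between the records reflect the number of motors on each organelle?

A stall reflects only the motors engaged with the microtubule, so it depends on arrangement and activity as well as abundance. MβCD shortens stalls, but that alone cannot show motor loss.

Abundance needs its own measurement. A linear blot signal is S = kNa, where k is the antibody's response, N is phagosomes loaded, and a is protein per phagosome. With equal N on one blot, treated/mock signal gives the retained fraction directly. Call this d for dynein and r for Rab7.

Normalizing dynein to Rab7 instead gives d/r. On mouse macrophage phagosomes, r is about 0.5, while d stays near 1 and dynein becomes less clustered. The ratio therefore approaches 2 without any recruitment. Those values may not carry over to Dictyostelium, and they are not reproduced in every lab, so determine your own.

Measure d and r across independent preparations of the material you trap, and confirm both by imaging single phagosomes. If both fall, motor loss may explain weaker transport. If only r falls, report dynein per phagosome and investigate its arrangement and activity.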